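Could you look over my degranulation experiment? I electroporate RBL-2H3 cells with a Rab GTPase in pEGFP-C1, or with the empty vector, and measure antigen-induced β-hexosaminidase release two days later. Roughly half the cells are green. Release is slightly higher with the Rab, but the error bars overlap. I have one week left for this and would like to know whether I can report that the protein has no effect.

Reporting no effect could miss a real enhancer, because your untransfected cells also secrete and roughly halve the difference. Your vector confers neomycin resistance, and just one day of G418 can bring the green fraction near 90%.

Let both groups recover for 24 hours after electroporation, then give both 0.6 mg/ml G418 until hour 48. Wash, replate equal viable numbers, sensitize with IgE and assay. Start with twice the cells. The evidence comes from one laboratory, so confirm enrichment by flow cytometry, and include Munc13-4, a known enhancer, before trusting a negative.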